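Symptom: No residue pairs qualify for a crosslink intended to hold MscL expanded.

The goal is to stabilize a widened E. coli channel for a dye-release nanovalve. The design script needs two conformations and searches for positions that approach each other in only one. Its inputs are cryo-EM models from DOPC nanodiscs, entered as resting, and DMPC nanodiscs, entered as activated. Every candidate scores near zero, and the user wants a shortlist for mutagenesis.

The usual response is to relax the cutoff or move to an even shorter lipid, but both assume that thin discs activate the channel. MscL remains closed in both DMPC and DOPC discs, so the script is probably comparing one state with itself. Superimpose the models to check their heights and pore widths.

If they agree, replace the activated sample with one made in DSPC. Despite forming thick bulk membranes, this lipid can yield flattened, expanded MscL when reconstituted far below its 55 °C melting point. Use one part channel, one part MSP1D1 and 80 parts lipid on a molar basis, hold at room temperature for 40 minutes, and adsorb the detergent overnight at 4 °C. Why this works is unsettled, so verify by DEER that the population has moved relative to DOPC before imaging it.

Rerun the design against the expanded class. Its map will probably resolve only helices, so shortlist neighboring helix segments and test several pairs in each. The model may represent a subconducting state, so measure dye release directly.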